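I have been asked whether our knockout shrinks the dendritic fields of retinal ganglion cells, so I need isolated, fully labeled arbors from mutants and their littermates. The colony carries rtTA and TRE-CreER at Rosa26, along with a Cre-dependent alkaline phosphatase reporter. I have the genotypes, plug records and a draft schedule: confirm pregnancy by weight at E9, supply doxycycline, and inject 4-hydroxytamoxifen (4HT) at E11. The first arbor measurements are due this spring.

I must move doxycycline to E3, counting from the plug, before I know which females are pregnant. An idle Tet promoter can lose inducibility during development, probably through epigenetic silencing, so starting at E9 would likely leave me few or no arbors to measure. Extra 4HT cannot activate CreER that was never made. I will pilot 1 mg/mL in drinking water from E3 through E12, keeping the injection at E11. The E2–E4 window rests on limited evidence, so I will check labeling in the first litters before committing the colony.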